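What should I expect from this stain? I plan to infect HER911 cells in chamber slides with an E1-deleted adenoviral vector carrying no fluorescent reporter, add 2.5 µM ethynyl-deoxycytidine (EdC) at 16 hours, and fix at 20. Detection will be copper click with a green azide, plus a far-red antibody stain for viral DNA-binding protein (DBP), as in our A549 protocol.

People usually worry about copper destroying fluorescent protein signal, but you have no reporter to lose. More important is that you're carrying a metabolic label into a different cell line. Cells must activate such a label themselves, and one line may barely use an analog that another accepts, probably because its kinases are fussier.

HER911 happens to be a poor host for this one. Expect far-red compartments with almost nothing in green, which will tempt you to blame the click kit. In both HER911 and HEK293, adenovirus replicates but its DNA takes up no useful EdC label, so a new kit won't help.

Change both the nucleoside and the dye. Give 50 µM 5-vinyl-2′-deoxyuridine (VdU) from 16 to 20 hours, then fix, permeabilize and immunostain. Finish with fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for four hours at 37°C, without copper. Its intercalation into DNA greatly speeds the reaction, whereas standard tetrazine dyes fail to detect VdU. Run an infected well with probe but no VdU, and look for signal above that level inside the DBP compartments.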